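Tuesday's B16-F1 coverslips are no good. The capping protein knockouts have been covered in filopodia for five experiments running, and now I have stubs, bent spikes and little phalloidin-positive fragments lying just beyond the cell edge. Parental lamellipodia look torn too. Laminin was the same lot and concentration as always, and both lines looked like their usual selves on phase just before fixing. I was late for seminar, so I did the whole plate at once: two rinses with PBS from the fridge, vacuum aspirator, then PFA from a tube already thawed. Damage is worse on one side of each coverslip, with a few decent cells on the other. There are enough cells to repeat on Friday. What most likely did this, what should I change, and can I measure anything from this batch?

Most likely the rinses tore the cells before they were fixed. Normal morphology on phase, detached fragments and one-sided damage all point to shear from pipetting or aspiration. Cold PBS would add retraction, especially without calcium and magnesium. Draining the whole plate at once may also have let the high side of each coverslip dry, which would leave flattened cell bodies and a tide line. Old PFA is a distant third, since it wouldn't favor one side.

On Friday, skip the rinses. Use fresh 4% PFA in cytoskeleton buffer or PBS at 37 degrees for 15 to 20 minutes. Work one well at a time, removing medium by hand and immediately running fixative down the wall. Gentler still, add an equal volume of warm 8% PFA straight to the medium. Keep later washes slow and the coverslips wet.

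Fix a spare pair with 0.1 to 0.25% glutaraldehyde included as insurance. It preserves filopodia better and suits phalloidin, though it needs quenching with fresh sodium borohydride and can spoil antibody staining.

Don't measure filopodia, lamellipodia, cell area or actin intensity from Tuesday's batch. Even the decent cells are selected survivors, and the two lines probably differ in fragility. Use those coverslips to set up Friday's imaging.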